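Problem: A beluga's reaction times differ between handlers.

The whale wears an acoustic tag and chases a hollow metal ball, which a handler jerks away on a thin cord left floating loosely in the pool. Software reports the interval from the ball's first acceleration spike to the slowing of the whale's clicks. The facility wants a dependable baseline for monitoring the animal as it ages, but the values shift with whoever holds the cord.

Cause: The first spike is produced as the cord straightens and twists the ball into line. Neither action does much to the echo, so the software probably counts time in which the whale has nothing to react to. This can be around 100 ms, comparable to the latency, and can vary with each handler's slack.

Remedy: Restart the clock from the echoes.

1. Bandpass around the beluga's click frequencies and display each click's echo envelope as a column of range against time.
2. Retain chases with a crisp V in the ball's track, and assign zero to the minimum range.
3. Tally the proportion of interval changes that are lengthenings in 50 ms bins. Report the first bin after zero above chance, using 1,000 random reassignments of buzz-start-to-zero delays between chases.
4. Compare handlers' pull strength using 500 ms of RMS acceleration from the spike, after subtracting gravity. Harder pulls tend to bring large responses sooner.

Check: Echo strength and slope should barely change during the sensor's lead. If turns are rounded or responses precede zero, also give latency from the track's first bend.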